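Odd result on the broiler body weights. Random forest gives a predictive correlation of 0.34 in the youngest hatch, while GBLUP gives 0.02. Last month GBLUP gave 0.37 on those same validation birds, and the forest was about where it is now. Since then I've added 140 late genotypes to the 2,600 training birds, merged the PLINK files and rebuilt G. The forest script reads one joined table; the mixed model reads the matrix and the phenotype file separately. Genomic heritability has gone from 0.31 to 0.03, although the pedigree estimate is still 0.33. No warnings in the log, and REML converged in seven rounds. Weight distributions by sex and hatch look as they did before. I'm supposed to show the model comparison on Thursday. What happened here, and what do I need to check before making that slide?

Most likely the merge reordered the birds and G no longer lines up with the phenotypes. That would erase genomic heritability while sparing the pedigree model and the forest's joined table.

1. Compare the IDs used to label G with the merged .fam and phenotype order. PLINK can sort samples when merging, so an old ID list will be wrong.
2. Plot G against pedigree relationships. Full sibs should average near 0.5, and values near zero indicate mislabelling.
3. Match explicitly by ID and rerun, expecting roughly 0.31 for heritability and 0.37 for prediction.
4. If alignment is right, rebuild without the 140. If that cures it, check their allele coding, missingness and duplicates.

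Don't present the 0.02. If it's unresolved by Thursday, show last month's comparison, dated accordingly.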